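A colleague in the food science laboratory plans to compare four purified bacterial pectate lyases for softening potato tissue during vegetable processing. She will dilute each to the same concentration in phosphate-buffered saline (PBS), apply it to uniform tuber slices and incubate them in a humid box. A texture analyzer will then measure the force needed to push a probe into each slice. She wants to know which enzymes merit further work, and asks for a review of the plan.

A fall in puncture force arises when an enzyme cuts the pectin that holds neighbouring cells together. Each reading therefore reflects how the enzyme performs in the liquid and tissue around it, and a firm slice need not mean a poor enzyme.

There is a specific reason to check this. On *Nicotiana benthamiana* leaves, a nematode pectate lyase can be nearly harmless in PBS yet macerate within hours in a buffer near its acidic optimum. That has not been established for bacterial enzymes on potato, but the plan should allow for it before anything is rejected.

1. Find each enzyme's optimum. Prepare 50 mM acetate at pH 3.8, 4.5 and 5.8, Tris at 6.8 and 7.4, and glycine at 8.8, 9.0 and 10.0, each with 0.2% polygalacturonic acid and 0.1 mM CaCl2.
2. Add 10 µL of enzyme at 0.1 to 1 mg/mL to 190 µL of each mixture. Incubate for 30 minutes at 45 °C, stop with 300 µL of 0.03 M phosphoric acid, and read absorbance at 235 nm against matching blanks without enzyme.
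3. Dialyze each enzyme into a phosphate-free buffer near its peak, keeping a portion in PBS to see whether the choice matters on potato.
4. Apply equal doses to slices from the same tuber, and repeat across several tubers. The leaf dose of 0.3 to 0.5 mg/mL is only a starting point here.
5. Treat neighbouring slices with each buffer alone. These reveal direct softening by the buffer, although they cannot show whether it makes the tissue easier to digest.
6. Measure at an early and a late time, and calculate softening as one minus the ratio of the enzyme slice's force to its control's force.

Separate buffers will not necessarily rank the enzymes more accurately, so every value should be reported with its buffer. I recommend going ahead with these changes, and dropping an enzyme as inactive only if it also fails to soften slices near its own optimum.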